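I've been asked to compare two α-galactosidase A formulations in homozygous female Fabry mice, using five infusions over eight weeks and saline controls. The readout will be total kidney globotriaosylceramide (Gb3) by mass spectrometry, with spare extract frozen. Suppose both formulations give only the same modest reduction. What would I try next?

Before raising the dose, I should unpack that total. Anything unchanging inside an aggregate makes a strong, narrow effect look weak and general. Virus-resistant plants can score badly overall because their leaves still curl, even though yellowing has largely gone.

My equivalent of curling could be hydroxylated Gb3, which would make unequal formulations look equally mediocre. In male kidneys, species with one or two extra hydroxyls hardly budge while non-hydroxylated Gb3 falls. For females, that is only a suspicion.

I'd rerun the spare extracts for all three classes and express each against saline. If I'm right, both hydroxylated classes should sit near 100%. I'd then compare formulations on the non-hydroxylated sum and report the other two individually as remaining storage.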